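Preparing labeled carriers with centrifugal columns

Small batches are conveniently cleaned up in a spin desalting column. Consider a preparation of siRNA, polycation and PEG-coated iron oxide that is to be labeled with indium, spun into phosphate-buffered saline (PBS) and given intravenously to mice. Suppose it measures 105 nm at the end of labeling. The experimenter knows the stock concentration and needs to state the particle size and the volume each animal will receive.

Both answers must come from the finished preparation. On a gravity PD-10 column in PBS, complexes of about 100 nm emerge with an additional, micron-scale population, and injected aggregates can lodge in lung capillaries. This change is known for one PEG-coated iron oxide platform carrying nonradioactive indium. A spin column may behave differently, so test it.

Label a batch with nonradioactive indium, spin half through the column and leave half in labeling buffer. Compare the unfiltered halves by dynamic light scattering at equal concentration and elapsed time. A large-particle peak confined to the spun half implicates desalting.

If the final pool has no large population, desalting is sufficient for size. Otherwise, pass it through a sterile 0.22 µm filter. With the PD-10 preparation, this removes the large particles and recovers about 80% across the membrane.

Because cleanup dilutes and loses material, measure the final concentration, for example by the fluorescence of dye-labeled carrier against standards of the same particles. Set each injection volume to the dose per kilogram times body mass, divided by that concentration.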